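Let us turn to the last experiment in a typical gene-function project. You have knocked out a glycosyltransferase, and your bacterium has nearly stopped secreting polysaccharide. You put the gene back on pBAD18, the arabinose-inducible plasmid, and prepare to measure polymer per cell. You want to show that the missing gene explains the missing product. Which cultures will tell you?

Too much of a glycosyltransferase can give the same low reading as none at all. Add the standard 0.2% arabinose, and you may erase a rescue that promoter leakage alone would deliver. So grow your complemented mutant both ways, without glucose, and look at the uninduced flask first. Consistent recovery over the empty-vector mutant is complementation. Then induce that same plasmid in the wild type. If it yields less or grows more slowly than with empty vector, that dose cannot disqualify your gene. We have little evidence on how common this is, which is why you test both.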